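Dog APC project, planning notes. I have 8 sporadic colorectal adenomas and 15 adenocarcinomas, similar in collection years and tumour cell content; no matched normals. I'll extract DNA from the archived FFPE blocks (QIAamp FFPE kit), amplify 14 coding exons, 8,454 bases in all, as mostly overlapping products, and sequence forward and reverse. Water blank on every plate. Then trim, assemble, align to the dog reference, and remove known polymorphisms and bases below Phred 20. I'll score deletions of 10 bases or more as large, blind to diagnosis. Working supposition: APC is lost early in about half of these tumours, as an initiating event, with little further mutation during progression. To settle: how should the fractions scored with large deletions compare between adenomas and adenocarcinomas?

An initiating deletion is inherited by the tumour's descendants, so it should already be present in the adenoma and persist into the carcinoma. With little later mutation, progression adds few more.

Could fixation manufacture these deletions? Formalin mainly causes fragmentation, crosslinks and cytosine deamination, giving failed products or single-base changes. A clean junction missing 10 or more bases, read in both directions, is a much less likely artefact. Failed amplicons and trimmed stretches count as missing data. The groups also have similar block ages and tumour content, so residual errors should affect them about equally. Fixation is unlikely to change the comparison.

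Only some APC losses will be deletions of this size within amplifiable products, so the scored fraction may be well below half. One adenoma shifts its group by 12.5 percentage points and one carcinoma by about 7, so a moderate difference could be chance.

Expect similar fractions with large deletions in both groups, up to roughly half, with no systematic excess in the adenocarcinomas.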